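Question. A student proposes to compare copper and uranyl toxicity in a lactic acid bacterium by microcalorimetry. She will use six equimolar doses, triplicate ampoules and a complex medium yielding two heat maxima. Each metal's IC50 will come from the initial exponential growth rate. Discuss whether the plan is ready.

Model answer. The plan lets a composite quantity represent responses that may differ. Composites understate selective effects, because contributions dilute or oppose each other. A visual neuron's summed response to flickering bars, for example, hides the differing shapes of its inputs.

Here the initial rate merges maximal rate with nutrient saturation and excludes the second phase. Copper slows early growth, whereas uranyl can scarcely affect it while greatly changing later metabolism. Uranyl's effect would be underestimated.

Because unchanged initial growth excludes neither later effects nor compensating parameter shifts, the analysis needs revising. She should plot heat flow against cumulative heat, divide it into consecutive phases, and fit maximal rate and apparent nutrient affinity for each. Both should be compared with the matching control phase, and every IC50 should name its phase and quantity.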